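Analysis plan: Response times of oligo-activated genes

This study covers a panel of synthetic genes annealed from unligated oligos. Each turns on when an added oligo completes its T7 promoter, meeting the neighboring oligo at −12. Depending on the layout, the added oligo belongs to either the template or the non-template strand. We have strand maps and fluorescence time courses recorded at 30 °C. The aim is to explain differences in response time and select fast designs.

We will first group genes by which strand is nicked, because pooling them would wrongly attribute a strand effect to their sequences. A non-template nick should roughly double response time, while a template nick should perform nearly like an intact promoter. Since that ratio rests on limited evidence, we will measure onset delays and half-response times for both placements alongside intact and activator-free controls, matching transcript, concentrations and enzyme batch. Saturated endpoints will not be ranked. Designs chosen for speed will have a continuous non-template strand, with the activator completing the template strand.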